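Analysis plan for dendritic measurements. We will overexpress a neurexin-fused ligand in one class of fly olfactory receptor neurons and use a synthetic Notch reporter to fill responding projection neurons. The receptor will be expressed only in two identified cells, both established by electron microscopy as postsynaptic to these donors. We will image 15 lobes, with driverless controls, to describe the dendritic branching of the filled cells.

An overexpressed neurexin fusion can label the wrong glomeruli when non-partners also carry the receptor. Results on this differ across labs, so a search for unknown targets would require its own check against known non-partners.

Here, only two confirmed partners carry the receptor. No unconnected cell can respond, wherever the ligand sits and however much is present. Comparing targeting domains would therefore add nothing to our identification of these cells.

We will keep the neurexin construct, assess background in the driverless controls, and measure branching in the filled neurons as planned.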